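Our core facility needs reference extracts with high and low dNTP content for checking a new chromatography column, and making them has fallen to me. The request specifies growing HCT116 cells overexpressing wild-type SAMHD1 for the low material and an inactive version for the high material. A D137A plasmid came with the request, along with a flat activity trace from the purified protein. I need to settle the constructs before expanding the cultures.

That flat trace does not guarantee undepleted extracts. D137A impairs allosteric activation while sparing the catalytic machinery, so cells making plenty of it may still lose dNTPs. My high reference could land between vector and wild type, narrowing the range I need.

I will use the active-site mutant D207N instead. Since experience differs from lab to lab, I will first measure small batches with vector, wild type and both mutants, matching protein expression. I will scale up once D207N tracks vector and wild type sits clearly below both.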